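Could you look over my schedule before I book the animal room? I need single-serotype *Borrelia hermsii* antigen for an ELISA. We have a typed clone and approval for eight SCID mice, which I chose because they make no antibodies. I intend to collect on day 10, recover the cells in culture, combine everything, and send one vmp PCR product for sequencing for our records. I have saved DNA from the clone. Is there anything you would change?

Your sequencing trace will be the combined signal of many cells, each able to replace its expressed vmp gene by spontaneous gene conversion. Antibodies merely select among them. In SCID mice the founder survives while variants accumulate alongside it, so expect most day-10 cultures to be visibly mixed on routine typing.

The main change is to collect earlier. Type serial samples in a pilot, choose the first day with adequate yield, and keep outgrowth short. Day 3 is a sensible first try, but the evidence that switching is undetectable then comes from immunocompetent mice. Even the day-10 expectation rests on limited evidence, so let your pilot decide.

Next, amplify the expression locus from all eight cultures individually. Compare undigested and fully digested products with those from your saved DNA, looking for additional bands, and examine the traces for double peaks. Deep sequence anything ambiguous.

Combine only cultures pure enough for your ELISA, then verify the protein by immunoblot. If few qualify, collect sooner or reclone and retype. For strict serotype specificity, consider recombinant Vmp.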